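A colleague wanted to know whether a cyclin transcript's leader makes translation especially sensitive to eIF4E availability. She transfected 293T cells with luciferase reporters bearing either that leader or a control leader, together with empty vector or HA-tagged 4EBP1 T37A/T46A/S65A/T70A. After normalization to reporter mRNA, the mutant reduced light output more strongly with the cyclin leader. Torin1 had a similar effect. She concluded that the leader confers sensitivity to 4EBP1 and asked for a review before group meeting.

Her reading is sound, and the four-alanine mutant suits the question. It binds eIF4E in fed cells and inhibits cap-dependent initiation, which is all this experiment asks of it.

There is a setting in which the same mutant misleads. When both binding partners carry multimerizing tags and the readout is puncta, it can still respond to mTORC1 inhibition, making it unsuitable as a maximum or a counter-screen. Reports on that behavior are inconsistent, and anyone using such a sensor should check it against vehicle and Torin1. Here the tag is a simple HA epitope, the readout is luciferase, and the conclusion does not assume maximal binding. She needs no further mutations.

She should finish the analysis in the ordinary way. For each leader, she should divide mRNA-normalized luminescence with the mutant by the value with empty vector, then compare those ratios across independent transfections. An HA blot will confirm that both reporters were exposed to similar amounts of inhibitor. With that in place, she can present the conclusion as written.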